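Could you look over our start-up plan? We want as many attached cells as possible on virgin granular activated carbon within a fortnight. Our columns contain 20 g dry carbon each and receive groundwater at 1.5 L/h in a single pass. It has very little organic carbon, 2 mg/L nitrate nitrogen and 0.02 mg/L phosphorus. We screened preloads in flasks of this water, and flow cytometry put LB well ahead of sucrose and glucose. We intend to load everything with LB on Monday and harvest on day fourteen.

I would switch to sucrose and harvest around day eight. Your flasks rewarded LB for containing minerals that a fixed volume of groundwater soon runs out of. Your columns will keep importing those minerals, and firmly adsorbed sucrose can then produce several times as much biofilm.

1. Confirm the budget using concentration × flow × time ÷ dry mass. Eight days brings 288 L, giving 29 mg nitrogen and 0.29 mg phosphorus per gram. Generous estimates of demand are 1.2 and 0.26 mg, so both are covered.

2. Shake each 20 g portion in 1 L of sterile 0.48 g/L sucrose for 24 hours at room temperature. Verify uptake of about 10 mg carbon per gram by measuring dissolved organic carbon. Skip glucose, since about half washes off.

3. Rinse briefly, pack and run without recirculating.

4. Include one unloaded and one LB column, because this ranking is established for only one groundwater. Use identical sonication before counting.

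The peak's timing is approximate, so sample on either side. By two months, expect little difference from unloaded carbon.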